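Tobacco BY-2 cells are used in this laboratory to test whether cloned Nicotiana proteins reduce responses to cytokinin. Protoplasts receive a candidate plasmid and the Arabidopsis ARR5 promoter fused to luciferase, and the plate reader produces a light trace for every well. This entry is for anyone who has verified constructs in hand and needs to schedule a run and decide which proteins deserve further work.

A live luciferase trace includes light from enzyme made before the hormone arrived, so induction is measurable only if it stands clear of that background. In Arabidopsis suspension protoplasts, an overnight wait raises the background and hides most induction, and ARR5 alone responds weakly even when read early. Steps 1 and 3 therefore matter most. The conditions come from one dark-grown Arabidopsis culture and need checking in BY-2.

1. Co-express a B-type regulator. Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, balancing total DNA. In Arabidopsis, ARR2 makes the specific response roughly seven to thirty times larger, leaving room to see inhibition.

2. Prepare four to six replicates, with controls. Reporter alone and ARR2 without candidate establish the response, while candidates without ARR2 reveal independent effects. ARR2 plus ARR22 should show inhibition, and ARR2 plus non-phosphorylatable ARR22 should not.

3. Start reading six hours after transfection, before more luciferase accumulates. Split each sample between two wells, add 200 µM D-luciferin and measure every five minutes at about 25 °C. Luciferin equilibration is no substitute for starting early.

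4. Add 1 µM trans-zeatin or mock at hour seven and record until hour seventeen. Pairing gives each transfection its own background.

5. Use the area under the curve (AUC) before treatment as basal activity. Afterwards, calculate S = AUC(zeatin) − AUC(mock) and inhibition = 1 − S(ARR2 plus candidate)/S(ARR2). Subtraction prevents background from diluting the effect.

6. Before your first screen, pilot these steps with starts at six to eight hours and 0.5–2 µg ARR2. Keep whatever maximises S relative to scatter, because tobacco may differ. Titrate ARR22 too, since detection of weak inhibitors is uncertain and excess ARR2 might hide them.

7. Confirm protein expression, and normalise to co-transfected GFP when uptake varies, so that delivery problems do not mislead you.

8. Retest hits with constitutively active ARR2 D80E. Escape from inhibition points to action on the upstream phosphorelay.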